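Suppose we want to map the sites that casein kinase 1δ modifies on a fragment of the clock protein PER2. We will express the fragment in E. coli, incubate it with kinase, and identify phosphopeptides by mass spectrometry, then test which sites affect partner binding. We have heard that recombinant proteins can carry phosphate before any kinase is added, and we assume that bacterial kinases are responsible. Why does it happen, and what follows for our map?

The usual approach assigns every phosphosite in the reaction to the added kinase, which fails if the substrate arrives modified. The ligase SINA2 does arrive that way, with phosphate that supports its activity. Bacterial Ser/Thr kinases are the most plausible explanation, but finding phosphate does not identify what attached it. We can derive a method that holds whatever the source.

At each site, final phosphate equals starting phosphate plus added phosphate. We therefore need an as-purified sample to learn whether PER2 has any starting phosphate at all.

A site occupied at the start could also be a true target, so simply discarding it is unsafe. We instead remove the first term with lambda phosphatase, for two hours at 30 °C beside a mock.

After removing the phosphatase, we supply the second term with kinase and ATP, beside a kinase-dead control. Comparing phosphopeptides and binding across equal amounts of all samples then shows whether phosphate supports binding.

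We will assign to CK1δ the sites that active kinase installs on stripped PER2, and mutate those.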